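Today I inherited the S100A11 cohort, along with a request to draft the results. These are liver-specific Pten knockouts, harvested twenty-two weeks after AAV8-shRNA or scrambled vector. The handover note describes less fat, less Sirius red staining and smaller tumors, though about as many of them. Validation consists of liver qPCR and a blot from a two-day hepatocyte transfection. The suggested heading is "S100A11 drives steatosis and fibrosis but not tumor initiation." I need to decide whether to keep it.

That heading assumes these livers lost only one protein. Do I know that? Months of S100A11 silencing can pull down S100A10 protein, and neither transcript measurements nor two days in culture would rule it out.

So my first job is a western for both proteins, with antibodies that tell them apart, on about eight livers per group. I'll normalize, express everything relative to scrambled controls, and compare it with mRNA from the same mice. Support for this effect is slim and labs' findings don't all agree, so our own tissue has to decide.

If S100A10 is preserved, that worry goes away. If it's reduced, all three claims are in doubt. Its loss eases fibrosis, so I might be giving S100A11 too much credit. It also promotes tumors in fatty liver, so level counts might hide protection. On steatosis I can't even borrow a direction, because that is disputed. I would request an S100A10-only knockdown with matched depletion in our knockouts, without treating its effect as something to subtract.

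Firm attribution would then take restoring S100A10. For now, my heading will describe what the knockdown treatment did.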